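When does a neuron-specific tool stop being neuron-specific? In the worm C. elegans, it can happen with age. The rab-3 promoter, used to confine gene silencing to neurons, can become active in the adult intestine, so a longevity effect may originate in either tissue. Specificity demonstrated under one set of circumstances promises little about those never examined.

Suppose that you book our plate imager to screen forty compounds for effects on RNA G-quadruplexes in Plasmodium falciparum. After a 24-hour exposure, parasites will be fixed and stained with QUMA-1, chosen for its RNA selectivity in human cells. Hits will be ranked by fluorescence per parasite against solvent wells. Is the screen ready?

Your ranking depends on one reagent staying selective in a different setting. When that fails, changes in an unintended target are scored as changes in the intended one. Read the dye for the promoter, RNA for neurons, and DNA for the intestine. In fixed P. falciparum, much of the fluorescence is nuclear and removed by DNase, and RNase removes only some. A compound that merely delays DNA replication could thus become a hit.

Whole-parasite intensity overstates RNA, so please add nuclease controls before booking. The evidence is qualitative, and we cannot supply a correction factor. For solvent controls and each prospective hit, prepare parallel fixed, permeabilised samples. Incubate for one hour at 37°C in buffer, DNase (about 0.12 U/µl), or RNases A and T1, then stain with 1 µM QUMA-1 and DAPI. Confirm DNA digestion in the DAPI channel and compare matched stages. Advance a compound as an RNA candidate only if it changes the RNase-sensitive, DNase-resistant signal.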